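When is a still parasite a dead one? Drug screeners face this question with young liver flukes, which can lie paralysed for days with sound membranes and working enzymes. Killing takes more than stopping movement, so it needs a separate viability test.

Fly neurobiologists have a related difficulty. In ageing mutants that fly poorly, nerves on the flight muscles can lengthen while losing synaptic proteins, so tracing their outlines misses the decline. In both fields, the convenient observation is easier to achieve than the outcome it represents.

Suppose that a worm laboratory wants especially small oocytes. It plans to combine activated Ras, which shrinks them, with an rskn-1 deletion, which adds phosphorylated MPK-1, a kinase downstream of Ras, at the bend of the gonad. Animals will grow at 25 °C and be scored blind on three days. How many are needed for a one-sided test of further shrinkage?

The direction of that test rests on a marker partway along a process, and such markers can promise more than the remaining steps deliver. The stained kinase is the motionless fluke or the lengthening nerve, while oocyte size is the outcome needing its own measurement. If the stain overstates signalling, extra worms cannot help a test pointed the wrong way.

And it is pointed the wrong way, for reasons particular to this gene. Despite extra staining at the bend, or loop, rskn-1 loss suppresses activated Ras and worsens weak mpk-1 mutants. Ras-driven shrinkage is attributed to premature activation in early pachytene, an earlier stage of meiosis. For another regulator, lip-1, laboratories cannot agree on the direction at all.

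The rskn-1 evidence comes from one allele and supplies no effect size. Pilot both sensitized backgrounds at 20 and 25 °C, scoring staining by region alongside oocyte size, and use that variability to plan a two-sided test.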